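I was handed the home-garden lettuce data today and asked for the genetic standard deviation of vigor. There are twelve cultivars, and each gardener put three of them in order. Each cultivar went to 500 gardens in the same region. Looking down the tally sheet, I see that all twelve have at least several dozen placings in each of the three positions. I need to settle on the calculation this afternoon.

Could weighting squeeze the spread? That happens when genetic standard deviation is around double the residual or more and replicates are too few to produce upsets, leaving the best and worst entries with enormous variances and almost no influence. But I have 500 replicates each, and every cultivar wins and loses many times, so both ends will be well estimated. I'll proceed normally, fitting Thurstonian means and then running REML with cultivar random and inverse quasi-variances as weights. The square root of the cultivar variance is my answer, expressed in residual standard deviations.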